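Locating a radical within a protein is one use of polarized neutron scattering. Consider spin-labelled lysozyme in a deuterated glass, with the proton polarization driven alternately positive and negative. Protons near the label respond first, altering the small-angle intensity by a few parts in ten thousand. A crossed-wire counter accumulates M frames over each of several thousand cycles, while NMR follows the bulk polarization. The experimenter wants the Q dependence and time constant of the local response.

At this precision, the counter cannot be assumed constant. Its pixels may vary with the frame sequence by several parts in ten thousand, with a phase that shifts between rows. Evenly lit rings largely average this out, but stray direct beam concentrates it in a few pixels, whose wires carry it into the low-Q region. It also imitates changing transmission, which makes beam spots unsafe for normalizing frames.

The customary difference from the cycle mean, Z(Q,k) = I(Q,k) − ⟨I(Q)⟩ for frame k, retains the whole disturbance. The essential extra measurement is therefore a solvent blank, counted comparably under identical cycling, triggering, framing, geometry and beamstop position. With both runs on one scale, the quantity to interpret is Z(sample) − Z(blank).

As a check, fit the uncorrected Z with the signal model and a smooth background depending on both Q and time. Include polarization-dependent incoherent scattering, and constrain the bulk polarization by NMR. Report any difference between the two routes as systematic uncertainty. Because this behaviour has been characterized on only one detector, each instrument needs its own blank measurement.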